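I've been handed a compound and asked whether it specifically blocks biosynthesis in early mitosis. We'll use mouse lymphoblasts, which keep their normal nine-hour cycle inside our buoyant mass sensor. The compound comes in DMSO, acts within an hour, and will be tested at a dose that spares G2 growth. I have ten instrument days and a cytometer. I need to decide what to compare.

Stress from repeated weighing would be most people's concern, but the normal cycle time answers that.

What bothers me is treating everything gained as one product. When other material collects in the same total, the product is overestimated, and losing that material looks like losing product. A calcium precipitate from seaweed illustrates it: call its whole weight alginate and you've counted fucose-rich polysaccharide too.

My precipitate is the mass gained just after mitotic entry, when cells swell and may take up ions. The control slope could therefore exaggerate biosynthesis. A compound that only prevented swelling could lower it, and I'd announce a synthesis inhibitor that wasn't one.

Even showing that control cells translate faster in prophase wouldn't protect me, because their extra mass gain can still come from swelling. I'll test the compound against DMSO both with and without EIPA, starting at 10 µM, added two hours before mitosis and maintained. First I need volume measurements showing suppressed swelling, preserved G2 growth, and ten-minute O-propargyl-puromycin pulses showing that EIPA itself leaves translation unchanged. Then I'll compare mitotic-to-G2 rate ratios, and take the compound's effect on mass as evidence about biosynthesis only if it persists with swelling inhibited.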